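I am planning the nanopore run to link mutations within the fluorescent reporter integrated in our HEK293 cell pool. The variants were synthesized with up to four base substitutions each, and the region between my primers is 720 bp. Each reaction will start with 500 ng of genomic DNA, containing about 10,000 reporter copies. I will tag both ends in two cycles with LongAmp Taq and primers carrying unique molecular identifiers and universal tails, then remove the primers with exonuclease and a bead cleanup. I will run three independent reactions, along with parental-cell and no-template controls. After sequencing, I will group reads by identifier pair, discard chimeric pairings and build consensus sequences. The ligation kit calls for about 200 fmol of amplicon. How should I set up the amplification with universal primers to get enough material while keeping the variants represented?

With tails and identifiers, your product will be roughly 800 to 850 bp, so 200 fmol is about 110 ng, or 120 billion molecules. You start with 10,000 copies, and perhaps only a few thousand will emerge with both tags after cleanup. That means around 24 to 27 doublings, and somewhat more actual cycles because PCR is imperfect.

That sounds like a lot, but consider what it can damage. Your variants have the same length and differ by at most four bases, so I expect little systematic difference in amplification. Random early differences will make some families larger, but you count each identifier pair once. Errors arising during this PCR should mostly disappear in the consensus, although errors made during tagging can persist. Leftover tagging primers could give one molecule several identities, but your exonuclease and bead steps address that. Representation is therefore mainly set by how many molecules you tag and carry forward, and keeping the cycle number artificially low would not recover any that were missed.

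The more relevant risk is running past the exponential phase. As product accumulates and primers run low, incomplete strands can prime on other variants and scramble the linkage you want. Your pairing filter should catch most of these chimeras, but they waste reads and become harder to distinguish as they grow common. Fortunately, 110 ng is normally within reach of a 50 µL reaction before it plateaus, and pooling your three reactions lowers the amount needed from each.

So go ahead with an ordinary universal PCR. Put all of each cleaned tagging reaction into its own 50 µL reaction with a proofreading polymerase, about 0.5 µM of each primer and a generous extension of about a minute. Treat the controls identically. As your one precaution, set the cycle number by following a spare, identically tagged reaction in real time, and stop a couple of cycles before its curve flattens. I expect that to fall near 27 to 30 cycles, though tagging efficiency could shift it. Then bead purify, quantify, barcode the replicates and pool them in equal amounts. I am fairly confident this will give you enough material while preserving the variants you captured.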